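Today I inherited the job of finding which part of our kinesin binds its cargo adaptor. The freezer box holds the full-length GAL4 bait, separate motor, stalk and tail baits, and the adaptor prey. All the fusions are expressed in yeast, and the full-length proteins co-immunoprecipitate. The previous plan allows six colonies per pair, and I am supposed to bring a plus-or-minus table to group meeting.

What would a minus in that table mean? Real partners sometimes switch on the reporters in just 5–20% of co-transformants. The chance of missing them is (1 − p)^n, so with p = 0.10 and six colonies, I would wrongly dismiss a binding domain about half the time. Good expression does not protect me, and mixing colonies would blur a few responders into marginal growth.

The evidence for such low fractions is narrow, so I will check the full-length pair first and size the fragment tests from that. Any domain I hope to exclude gets 100 colonies.

I will pick from medium lacking tryptophan and leucine, patching each colony onto that medium and onto a grid that also lacks histidine and adenine and contains X-α-Gal. Both empty-vector controls get equal numbers. On day four I will count blue, growing patches over viable ones and compare with controls by Fisher's exact test.

My table will show fractions. A plus requires an excess that returns after a fresh transformation, and rare positives will also need a pull-down.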